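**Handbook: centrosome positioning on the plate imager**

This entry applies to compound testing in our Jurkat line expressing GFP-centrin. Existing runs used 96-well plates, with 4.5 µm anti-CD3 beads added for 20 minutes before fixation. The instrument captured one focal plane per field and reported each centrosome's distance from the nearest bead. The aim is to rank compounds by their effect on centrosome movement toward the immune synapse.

1. **Stimulate on the flat well bottom.** Jurkat cells can readily internalize these beads, leaving them near the centrosome without a surface synapse. A compound that merely blocks uptake could thus rank as a polarization inhibitor.
2. **Prepare glass wells with 25 µg/ml anti-mouse IgG for an hour at 37°C.** This anchors the stimulus to something cells cannot swallow.
3. **Chill cells with 1 µg/ml mouse anti-CD3 for 20 minutes on ice.** Cold delays signaling until plating. Allow 15 minutes in the wells at 37°C before adding warm 4% paraformaldehyde.
4. **Add phalloidin and image at 0.2 µm depth intervals.** Side views reveal whether the centrosome is both central and at the bottom, which defines polarization. Include 70 or more unselected cells per condition.
5. **Run non-activating adhesive wells.** These set the cutoff. Express centrosome height relative to cell height, because spreading lowers both.
6. **Treat earlier rankings as provisional.** Single planes can hide uptake, and the resulting bias has not been quantified. Before trusting beads, including with primary cells, confirm in membrane-stained stacks that internalization is rare, then score external contacts only.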